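Dear student,

Would you expect more of a compound to give a fainter signal? Raman spectroscopists meet this with berberine, which, without added salt, clusters the silver particles that amplify its spectrum. A middling concentration gives the brightest signal. Enough to saturate the silver gives much less, possibly because the particles reverse their charge and repel each other again. An ingredient can be essential and still be harmful in abundance.

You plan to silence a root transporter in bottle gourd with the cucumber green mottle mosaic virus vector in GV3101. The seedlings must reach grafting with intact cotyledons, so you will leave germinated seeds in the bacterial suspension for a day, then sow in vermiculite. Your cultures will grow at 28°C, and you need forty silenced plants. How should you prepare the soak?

You are about to choose the amount of the agent that drives the whole process, and a generous amount will feel safest. But as such an agent increases, its unwanted effects can overtake its useful one. Your bacteria are the berberine, and silenced seedlings are the signal. Borrowing the leaf-infiltration density could leave you well short of forty. The chemistry can't tell us where your peak lies or why, and stress or plant defences are only candidate explanations.

What is known, on slim evidence, is that soaked bottle gourd does best around OD600 0.4, while the familiar 1.0 cuts success about fourfold. Resuspend your cells in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone, and dilute to 0.4. Soak for one day without vacuum, surfactant or cysteine. Include phytoene desaturase and empty-vector controls at that density, score bleaching at three weeks, and confirm your own knockdown in roots by RT-qPCR.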